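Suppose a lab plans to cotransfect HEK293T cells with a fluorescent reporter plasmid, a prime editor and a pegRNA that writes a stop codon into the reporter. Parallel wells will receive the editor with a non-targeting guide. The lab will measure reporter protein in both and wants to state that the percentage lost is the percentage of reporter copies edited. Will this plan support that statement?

It will not, as we can see by working out what each measurement counts.

Let C be the protein level with the non-targeted editor and T the level with the targeted editor. The fractional loss is 1 − T/C. For this to equal the edited fraction, editing must be the only thing that lowers protein, and the copies making protein must represent all copies.

The first requirement is unsafe. With a plasmid reporter in HEK293T cells, a targeted Cas9 H840A nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor, although it cannot write the edit. Reporter mRNA stays similar, so RT-qPCR will not expose this background. The second requirement may fail too, because sequencing also counts plasmids that were never expressed or edited. Either could make protein loss look larger than sequenced editing.

We therefore need a condition that targets without writing, which is the nickase with the same pegRNA. That condition changes both protein and guide relative to C, so it needs a non-targeting partner. The design follows.

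1. Transfect four groups: editor and nickase, each with the targeting pegRNA and a non-targeting pegRNA in the same GFP-free backbone.
2. Per well of a 24-well plate, start with 900 ng editor or nickase plasmid, 300 ng pegRNA plasmid and 30 ng reporter. Harvest at 48 hours.
3. Compare protein levels. A targeted nickase below the non-targeted nickase shows targeting background. Both nickase groups equally below C implicate the plasmid swap. If neither falls, no background is detectable.
4. Sequence the target amplicon to more than 50,000 reads. Efficiency equals reads with the intended edit and no indels divided by all mapped reads.

Subtracting the nickase background does nothing about unexpressed plasmids, so it need not reconcile the two measurements. Report 1 − T/C as protein reduction, and give the sequenced fraction as editing efficiency.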